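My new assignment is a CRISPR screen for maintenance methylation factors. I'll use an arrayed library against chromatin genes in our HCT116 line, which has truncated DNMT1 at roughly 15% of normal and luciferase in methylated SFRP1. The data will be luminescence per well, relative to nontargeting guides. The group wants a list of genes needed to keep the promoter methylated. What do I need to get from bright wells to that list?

This reporter can light up with its methylation intact. EZH2, EED or class I HDAC inhibitors alone can raise it around tenfold or more in this line, whereas methylated genes in parental cells respond only marginally to moderately. Knockouts might act similarly.

I'll measure SFRP1 expression in both lines after 72 hours with vehicle, 1 µM tazemetostat, 300 nM mocetinostat or 200 nM decitabine. If either histone drug activates it, I'll plan for hits that don't demethylate. Either way, a gene makes my list only when bisulfite sequencing shows less promoter methylation after its knockout than with nontargeting guides.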